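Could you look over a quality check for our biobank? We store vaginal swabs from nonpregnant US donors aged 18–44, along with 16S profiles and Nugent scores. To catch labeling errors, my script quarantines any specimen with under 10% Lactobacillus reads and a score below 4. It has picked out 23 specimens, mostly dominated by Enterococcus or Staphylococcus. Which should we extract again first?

Revise the rule before extracting anything. A score of 0–3 is the most common result for both communities, even though four points for absent lactobacilli and none for cocci would suggest 4–6. Read fractions do not reliably tell you how many rods a microscopist sees.

1. Harmonize your taxon names with VALENCIA's and compare each profile, p, with each reference centroid, q, using θ = Σpq / (Σp² + Σq² − Σpq). Assign the highest-scoring subtype and inspect weak matches or near ties.
2. Stop treating 0–3 as evidence of a swap in IV-C2 (Enterococcus) and IV-C4 (Staphylococcus). Allow higher scores too, since individual slides vary.
3. Build your flags from a table of blinded scores for each subtype, counting donors as well as specimens. These subtypes are rare and the evidence is thin, so your own table matters.
4. Reread any slides that still look discordant, recording rods and cocci separately, before repeating laboratory work.

Also tell biobank users that a low score does not guarantee a Lactobacillus-dominated specimen.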